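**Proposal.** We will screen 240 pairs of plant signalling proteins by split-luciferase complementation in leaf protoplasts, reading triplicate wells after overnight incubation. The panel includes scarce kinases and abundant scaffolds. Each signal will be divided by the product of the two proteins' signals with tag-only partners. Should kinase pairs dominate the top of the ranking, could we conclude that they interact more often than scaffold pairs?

**Review.** The groups being compared differ systematically in the quantity you divide by. Division removes a nuisance only when numerator and denominator respond to it in proportion. Otherwise, it leaves a trend that resembles biology. Calcium imagers meet this with the dye Fura-2, whose two signals can fade at different rates, making their ratio drift in a resting cell.

Your nuisance is abundance. In split-intein luciferase screens, background can climb far less steeply than the tag-only product, B × P, so dividing overcorrects and ranks little better than raw light. If your reporter behaves similarly, which needs testing, scarce kinases would rise to the top without binding anything, while real scaffold interactions would sink. The proposed ranking alone could not support your conclusion.

Please add several dozen pairs unlikely to interact, using unrelated partners and spanning both groups' expression. Measure them alongside the candidates, and regress their log signal on log(B × P). A slope near one would justify division. Keep the candidates out of the fit, since real interactions could pull the line upward. Then score each candidate by its vertical distance above that line, and compare how often kinase and scaffold pairs exceed the negatives' 95th percentile.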